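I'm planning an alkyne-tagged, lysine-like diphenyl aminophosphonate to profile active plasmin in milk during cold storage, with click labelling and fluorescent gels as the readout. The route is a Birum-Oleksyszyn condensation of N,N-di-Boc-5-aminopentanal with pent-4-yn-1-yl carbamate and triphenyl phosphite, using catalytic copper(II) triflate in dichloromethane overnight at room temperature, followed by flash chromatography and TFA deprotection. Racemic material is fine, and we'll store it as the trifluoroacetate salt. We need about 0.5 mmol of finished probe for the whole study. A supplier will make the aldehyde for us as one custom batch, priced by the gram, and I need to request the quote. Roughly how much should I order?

We can work backwards from the product. The aldehyde is about 301 g/mol, so 0.5 mmol corresponds to 0.15 g at perfect conversion. If we assumed a 60% condensation and a nearly quantitative deprotection, we would need about 0.3 g, and a gram would look generous.

But the good yields we associate with this condensation come mostly from simple, often aromatic, aldehydes with benzyl carbamate, where nothing else reacts with the Lewis acid. Our aldehyde is enolisable, so enecarbamate formation and aldol reactions can compete. More seriously, an N,N-di-Boc amine loses one Boc quite readily with Lewis acids, and we are leaving it overnight with a metal triflate while the reaction generates phenol and possibly traces of strong acid. That second Boc is what keeps the chain open. Once it goes, the nitrogen can close onto the aldehyde or its imine to form a six-membered ring, diverting material into piperidine by-products. Boc loss after the phosphonate has formed is harmless, although it splits our product between chromatographic fractions.

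The other steps worry us less. Terminal alkyne coupling should be slow without added base, diphenyl phosphonates generally tolerate TFA, and storing the salt keeps the amine from attacking the ester. Accepting the racemate also spares us any resolution losses.

We should therefore budget for a poor condensation followed by a difficult separation from phenol and phosphite residues. An overall yield of 5–10% is a planning guess, since we have no measured yield for this pair. At that level we need 5–10 mmol of aldehyde, or 1.5–3 g, and we also want enough for a pilot and a partial repeat, because running short means commissioning a second custom batch.

A one-gram order carries a real risk of leaving us short, so we should request about 5 g. We should store it cold under inert gas and run a small pilot before committing the bulk.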